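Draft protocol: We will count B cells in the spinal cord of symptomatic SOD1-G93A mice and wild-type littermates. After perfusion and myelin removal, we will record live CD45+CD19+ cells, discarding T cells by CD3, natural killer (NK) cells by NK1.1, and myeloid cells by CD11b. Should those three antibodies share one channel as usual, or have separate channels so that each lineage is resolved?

Comments: A lineage marker is being carried into diseased tissue, where unexpected cells may display it and be misnamed. Microglia and macrophages in this cord can carry NK1.1. Reports differ, so anyone counting NK cells should check for that.

Here, however, NK1.1 only throws cells away. A microglial cell discarded as an NK cell was due to be discarded anyway, so the B cell count is the same whichever name it leaves under. Use the shared channel.

1. Stain CD3, NK1.1 and CD11b with one fluorophore.
2. Gate live, single CD45+ cells negative in that channel.
3. Count the CD19+ cells, and report them per cord.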